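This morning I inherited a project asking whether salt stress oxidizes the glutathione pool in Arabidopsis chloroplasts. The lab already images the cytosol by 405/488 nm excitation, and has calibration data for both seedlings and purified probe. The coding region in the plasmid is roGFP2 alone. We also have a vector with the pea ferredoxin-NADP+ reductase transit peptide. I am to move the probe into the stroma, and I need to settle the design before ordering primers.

Before moving any cytosolic sensor into an organelle, I look at how its parts are joined. A long flexible linker can be harmless in vitro and in the cytosol yet stop a fusion from accumulating in chloroplasts or mitochondria. For something like NTRC–roGFP2 with 45 residues between its partners, I would start by cutting that stretch to 30.

This plasmid encodes only roGFP2. It is a single compact domain with no partner and no interdomain linker, and it relies on the plant's own glutaredoxins to equilibrate with glutathione. There is nothing to shorten and no reason to order a length series. Adding the transit peptide is the right design.

1. I will place the transit peptide in frame ahead of the unchanged roGFP2, sequence the construct and transform the plants.

2. I will image the transformants against chlorophyll autofluorescence, as I would for any new stromal line. I want the probe signal to fill the chloroplasts with little in the surrounding cytosol. If plants are dark, I will check expression and degradation before blaming targeting.

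3. I will image untransformed seedlings at the same settings to measure background, particularly with 405 nm excitation, and subtract it before taking ratios.

4. I will fully reduce the probe with dithiothreitol and fully oxidize it with peroxide inside the chloroplasts. That gives me the ends of the ratio range in the compartment I am actually measuring.

5. I will compare salt-treated seedlings with time-matched mock-treated ones under the same lighting, so that drift during mounting and imaging is not mistaken for a salt effect.

A rise in the calibrated ratio above the mock series will indicate a more oxidized stromal glutathione pool. I can order primers for the single construct today.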